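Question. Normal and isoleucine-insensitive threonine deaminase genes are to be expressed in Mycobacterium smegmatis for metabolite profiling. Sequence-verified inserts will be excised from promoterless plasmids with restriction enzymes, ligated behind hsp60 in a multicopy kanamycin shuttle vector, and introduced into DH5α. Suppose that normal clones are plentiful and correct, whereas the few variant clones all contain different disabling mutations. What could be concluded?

Model answer. PCR error is not the explanation, since verified inserts are transferred without amplification.

What the transfer changes is that an enzyme lacking feedback becomes expressed in the cloning host. If its activity impairs growth, rare defective copies gain an advantage and dominate what is recovered.

Here the variant probably burdens E. coli, perhaps by turning too much threonine into 2-ketobutyrate. Declaring it unusable in M. smegmatis would go beyond the evidence.

Feedback-resistant mycobacterial trpE under hsp60 can likewise fail in DH5α, rich medium notwithstanding, while remaining obtainable directly in BCG. Extending that to this enzyme is a hypothesis. To test it, desalt the variant ligation, electroporate it into M. smegmatis, and plate all of it on 25 µg/mL kanamycin for three to five days. Screen by junction PCR and sequence amplicons of the promoter and whole gene, which should be intact if the selection is peculiar to E. coli.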